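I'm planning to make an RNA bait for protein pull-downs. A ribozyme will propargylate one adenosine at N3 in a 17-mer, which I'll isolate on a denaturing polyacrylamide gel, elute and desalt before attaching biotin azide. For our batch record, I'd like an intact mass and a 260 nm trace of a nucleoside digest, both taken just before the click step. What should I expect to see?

Start with the fact that you will activate a ring and then keep working on the molecule before looking at it. Conditions chosen for one purpose also reach any other susceptible group, so the intended compound dwindles and its relatives appear. When chemists join amino acid derivatives through a sulfamide using heat and base, for instance, they can also scramble the stereocentres, probably because the base removes protons there too.

Your susceptible group is the alkylated adenine, and the treatment is gel purification. If you expected simple addition, you would find the mass 10 Da short and might discard good bait. That number comes from the chemistry of N3-alkylated adenine. Water probably opens the six-membered ring to give a formamide at +56 Da, which goes on to lose its formyl group.

Expect +28.03 Da relative to unmodified RNA, with essentially complete conversion. Your UV trace may show only a smaller adenosine peak, because the resulting aminoimidazole seems to absorb poorly and can hide under guanosine. For the record, also measure the unmodified 17-mer and an aliquot straight from the reaction, which should differ by 38.02 Da. The alkyne remains reactive, so confirm it with a small biotin azide reaction and gel shift, then label the rest.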